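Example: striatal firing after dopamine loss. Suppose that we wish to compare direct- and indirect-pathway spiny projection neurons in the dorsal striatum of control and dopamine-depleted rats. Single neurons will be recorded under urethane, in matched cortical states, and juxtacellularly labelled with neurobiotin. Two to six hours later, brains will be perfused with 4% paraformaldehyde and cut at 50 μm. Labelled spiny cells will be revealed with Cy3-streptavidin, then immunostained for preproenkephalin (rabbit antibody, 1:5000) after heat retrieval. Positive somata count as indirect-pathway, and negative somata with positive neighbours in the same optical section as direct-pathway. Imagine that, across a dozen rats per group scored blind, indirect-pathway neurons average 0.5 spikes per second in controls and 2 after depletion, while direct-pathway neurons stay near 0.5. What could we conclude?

A recorded neuron first fires under urethane in a defined cortical state, then is driven by current pulses to take up neurobiotin. That stimulation could disturb it, but its spontaneous rate has already been measured. During the next two to six hours, it distributes the tracer and continues making its usual proteins. To switch apparent identity, it would have to lose nearly all its preproenkephalin, or acquire a substantial amount, which is unlikely after brief stimulation of a cell that remains intact.

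The neuron is then fixed, sectioned and heated. An indirect-pathway soma could appear negative if antibody failed to reach it, but positive neighbours in the same optical section establish that staining worked at that depth. Dopamine loss also raises enkephalin expression, so weakly positive cells might be missed more often in controls. Occasional errors there would merely exchange cells between two populations both firing near 0.5 spikes per second, and could not plausibly create the rise to 2.

The supported conclusion is that dopamine depletion selectively raises firing in the sampled indirect-pathway neurons about fourfold, with little change in direct-pathway neurons. Striatal output therefore shifts towards the indirect pathway under urethane in these matched cortical states.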